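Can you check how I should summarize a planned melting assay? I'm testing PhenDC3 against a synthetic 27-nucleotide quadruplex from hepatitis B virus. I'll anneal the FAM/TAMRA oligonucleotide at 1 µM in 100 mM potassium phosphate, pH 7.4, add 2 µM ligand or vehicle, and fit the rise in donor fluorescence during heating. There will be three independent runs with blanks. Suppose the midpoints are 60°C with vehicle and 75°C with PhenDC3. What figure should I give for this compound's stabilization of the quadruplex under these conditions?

The usual summary of a FRET melting assay is the difference between the midpoints with ligand and with vehicle. Here both samples share the same oligonucleotide, buffer and heating procedure, and midpoints of 60°C and 75°C leave room to define the folded and unfolded baselines.

One concern is that FAM and TAMRA can alter quadruplex stability or offer extra contacts to an aromatic ligand. Their effect on the DNA alone is present in both samples and largely subtracts out, although a dye contribution to binding would not. For that to explain the whole shift, PhenDC3 would have to depend mainly on the labels for binding. This is unlikely, because it stacks strongly on terminal G-quartets and binds unlabelled quadruplexes well. The labels may change the size of the shift somewhat, so the figure should be attributed to the labelled construct. Circular dichroism melting of unlabelled DNA would be needed only to quote a value for the unmodified sequence.

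Another consideration is that 2 µM ligand is only two equivalents, so binding depletes the free compound and the shift may be below its maximum. That makes the value specific to these concentrations, but it does not bias the answer for the conditions being tested.

The figure to give is ΔTm = +15°C, from 75°C minus 60°C. It can be reported as the increase in apparent melting temperature of the 1 µM FAM/TAMRA-labelled 27-mer produced by 2 µM PhenDC3 in 100 mM potassium phosphate, pH 7.4. Give both midpoints, the heating rate, and the mean and standard deviation of the shifts from the three runs.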